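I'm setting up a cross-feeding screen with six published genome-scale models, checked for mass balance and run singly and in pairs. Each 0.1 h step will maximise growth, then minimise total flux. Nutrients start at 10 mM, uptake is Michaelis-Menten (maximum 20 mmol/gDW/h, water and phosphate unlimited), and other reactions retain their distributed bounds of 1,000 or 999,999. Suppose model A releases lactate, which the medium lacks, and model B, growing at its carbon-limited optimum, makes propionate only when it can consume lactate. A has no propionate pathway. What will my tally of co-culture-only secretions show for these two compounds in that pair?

Your tally responds to a compound being exported in the pair and in neither monoculture, so it helps to follow each compound through all three runs. A releases lactate without needing B, so lactate already appears in A's monoculture. B alone has no lactate and therefore makes no propionate, while A cannot make propionate at all. Together, A supplies lactate, and because B is carbon-limited, using that extra substrate can raise its growth. Flux minimisation comes afterwards with growth held fixed, so it will not remove a beneficial uptake.

Could propionate appear without real cross-feeding? Bounds of 1,000 or 999,999 permit huge internal cycles, and growth maximisation alone can leave by-products arbitrary. However, your second optimisation removes needless cycling, and mass-balanced reactions cannot create carbon. Carbon export remains limited by uptake of at most 20 mmol/gDW/h per nutrient, far below either internal bound. Unlimited water and phosphate supply no carbon. If no lactate passed between the models, you would see no propionate beyond solver noise.

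Could the signal be hidden? B might consume lactate almost as fast as it appears, keeping its concentration low, but propionate would still accumulate, since A has no pathway to remove it. As a rough example, 0.1 gDW/L of B exporting 1 mmol/gDW/h adds 0.01 mM per step, well above ordinary numerical tolerances. The one-step delay before B sees the lactate is only six minutes.

Your tally should show propionate as one co-culture-only secretion, produced by B, and should not count lactate, because A also releases it alone. Lactate is the exchanged intermediate, which you will see in the exchange fluxes as export by A and uptake by B. Blocking B's lactate uptake in the pair should abolish the propionate.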